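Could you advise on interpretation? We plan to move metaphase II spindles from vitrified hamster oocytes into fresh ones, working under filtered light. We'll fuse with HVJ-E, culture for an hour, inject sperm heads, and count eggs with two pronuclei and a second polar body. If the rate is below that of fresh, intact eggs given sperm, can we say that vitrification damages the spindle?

Not from that comparison alone, because one group gets extensive handling just before its function is assessed. Cells don't wait passively through preparation, and their reactions are easily taken for defects they had all along. Cell biologists meet this when they starve cultures before a signalling assay: the cells can stop stimulating their own receptors, probably because their supply of growth factor drops, and appear never to have done so.

For you, the preparation is aspiration and fusion, and what might vanish is the egg's readiness for sperm. You would then overestimate the harm from vitrification.

Specifically, spindle transfer can prematurely activate mouse oocytes, HVJ-E notwithstanding, and a recovery period lets meiosis run on without sperm. The mouse evidence is mixed across labs, so hamsters need their own check. Add fresh-spindle transfers, and stain tubulin and DNA in some of these and some intact eggs when injection is due. Extra anaphases would implicate the transfer. Also try injecting intact recipients first, then immediately exchanging spindles with rapid fusion and thorough washing, piloting cytochalasin B at 2.5 µM. Compare vitrified and fresh spindles using whichever order better preserves fertilization.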